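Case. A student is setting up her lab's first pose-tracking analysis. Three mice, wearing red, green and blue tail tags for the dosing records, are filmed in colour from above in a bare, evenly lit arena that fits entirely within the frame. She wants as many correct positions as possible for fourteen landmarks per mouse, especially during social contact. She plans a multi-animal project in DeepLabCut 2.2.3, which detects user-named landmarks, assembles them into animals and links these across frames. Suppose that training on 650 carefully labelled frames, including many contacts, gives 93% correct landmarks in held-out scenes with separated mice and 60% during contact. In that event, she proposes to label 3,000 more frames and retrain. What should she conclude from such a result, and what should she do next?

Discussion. A landmark counts as correct only after the network has found it and the software has assigned it to the right mouse, with linking across frames adding another step in video. The score can therefore fall to 60% even when detection remains good, and more labels will not help every step equally.

Poor lighting, clutter and animals leaving the frame are excluded by the setup. Generally inadequate training fits badly with 93% on separated mice, and contacts are already well represented. Occlusion surely explains some loss, but another 3,000 frames, meaning up to 126,000 points, will not make a covered nose visible.

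That leaves assembly as a strong suspect. When similar bodies touch, correctly detected points can be attached to the wrong animal or discarded. More examples might improve this, but she has information that the default assembly does not explicitly use: each mouse wears a different colour, and the video records it.

Because landmark names are hers to choose, she can define red nose, green nose, blue nose and so on, making 42 landmarks in a single-animal project. From my knowledge of DeepLabCut, that mode locates each named point directly, without assembling animals or stitching tracks. Identity would be learned as part of detection, and an error in one frame would not propagate. The multi-animal identity option could also use the tags, but it still passes points through assembly, where they can be lost.

The main risk is that a tail tag lies far from the head and is sometimes hidden, so the network may confuse noses in a huddle. That calls for a direct comparison, which is cheap because her existing coordinates need only be assigned to colours.

I am fairly sure the result would not by itself justify more labelling, and moderately confident that bypassing assembly will help. She should convert the 650 frames to the 42-landmark, single-animal format, retrain, and score both models on the same held-out contacts, counting missing and wrong-mouse points as errors. The 3,000 new frames can wait.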